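Can a filament be covered in protein and still measure as sparsely coated? Electron microscopists often gauge motor binding to microtubules from a diffraction signal created by the motors' regular spacing. Motors that hold on but wobble weaken that signal, although averaged images show them in place. A measurement that demands something beyond presence undercounts whatever cannot supply it.

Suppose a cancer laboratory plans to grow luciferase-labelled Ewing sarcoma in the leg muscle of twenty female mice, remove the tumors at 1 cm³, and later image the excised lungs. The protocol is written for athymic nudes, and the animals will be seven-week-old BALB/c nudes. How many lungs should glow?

Possibly none. Diffraction needs order as well as binding, and a glowing lung needs bulk as well as spread. In BALB/c nudes, deposits can remain microscopic, probably because they grow more slowly, with no evident fall in the number of mice affected. Ten or twelve of these animals could have metastases and all be called clear.

Not every laboratory finds this, so check with about ten untreated mice. Image every lung, then fix it, however dark, and examine evenly spaced stained sections. Make that microscopic examination the primary endpoint from the outset, and calculate group sizes from it, provisionally assuming metastases in 50–60% of controls.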